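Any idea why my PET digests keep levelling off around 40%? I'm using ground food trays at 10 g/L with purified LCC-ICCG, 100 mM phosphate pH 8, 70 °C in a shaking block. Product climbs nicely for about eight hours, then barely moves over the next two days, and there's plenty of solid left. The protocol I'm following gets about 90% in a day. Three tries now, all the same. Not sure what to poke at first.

My best bet is that the remaining PET is too crystalline or rigid to digest, either from the start or after hours at 70 °C. Check the pH of a stalled tube first, then work through these causes.

1. The PET is resistant or becomes so. Clear trays are mostly amorphous, but opaque ovenable ones are highly crystalline, and hot grinding can add to it. Even without raising crystallinity, grinding can turn the mobile amorphous PET that enzymes prefer into a more resistant, rigid form, probably through frictional heat. Wet PET also ages and crystallises at 70 °C, so coarse particles can turn resistant before they're consumed. Use clear, single-layer trays, pre-freeze them in liquid nitrogen, grind them cold, sieve below 300 µm and try 65 °C. If the starting material is crystalline, melt it at 280 °C and quench it in ice water before grinding.

2. The pH has dropped. At 40% conversion you've released up to about 40 mM acid, enough to bring your buffer to around pH 7, and more conversion pushes it lower. Readjust to pH 8 with NaOH as you go, or use 5 g/L PET in 200 mM phosphate.

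3. The enzyme has died. ICCG is robust, but a dilute preparation can fade with heat and shaking. Use 2 to 3 mg per gram of PET, work at 65 °C and top up at about six hours.

To tell them apart, split a stalled digest three ways. Restore pH 8 in one portion, restore the pH and add enzyme in the second, and give the washed solids from the third fresh buffer and enzyme. A restart in the first means pH, while needing enzyme as well means inactivation. If only the third restarts, suspect inhibition by something in the liquid and lower the loading. If none does, it's the solid, and first-heating DSC of unground tray, starting powder and residue will show whether it began crystalline or changed. Compare the height of the heat capacity step at the glass transition too, since only mobile amorphous PET contributes to it. A smaller step in the powder than in the tray, at similar crystallinity, suggests grinding has made it more rigid.

Include cold-ground amorphous PET film as a control next time. If that reaches 90%, change or melt-quench your trays, or grind them colder if the step shrank. Also make sure you're counting MHET and BHET, since terephthalate alone understates conversion.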